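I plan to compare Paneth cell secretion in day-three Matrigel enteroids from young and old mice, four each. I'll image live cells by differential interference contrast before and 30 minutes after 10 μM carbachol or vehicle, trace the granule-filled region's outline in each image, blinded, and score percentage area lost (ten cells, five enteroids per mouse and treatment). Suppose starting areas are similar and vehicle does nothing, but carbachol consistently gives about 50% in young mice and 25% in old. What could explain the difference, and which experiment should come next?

Let's start with what we measure, which is a flat outline of a three-dimensional granule cluster. If the cluster shrinks evenly, area losses of 50% and 25% mean roughly 65% and 35% by volume. So we can't equate area with amount released, but the ranking survives. To erase a twofold gap, old clusters would have to empty mainly along the optical axis or hollow out behind an unchanged outline. With similar starting areas and randomly oriented crypts, that seems unlikely.

Next, what else does carbachol do? It drives chloride and fluid secretion, which could deform cells or shift the focal plane, and vehicle wouldn't control for that. But deformation would have to remove an extra quarter of the area consistently in young cells. If we refocus on the same cell and see granules entering the lumen, it is a minor concern.

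Could Matrigel or handling shortchange the old cultures? Carbachol is small and stable, and should cross a thin gel within minutes. Both groups get the same medium, illumination and pipetting, and the quiet vehicle controls argue against handling-induced release.

So we most likely have a real reduction in carbachol-evoked secretion that persists in culture. Old cells could have weaker muscarinic signalling, less calcium release or entry, or poorer granule docking and fusion, and release could be either slower or less complete. Next we should run a carbachol dose series, roughly 0.1 to 100 μM, with time-lapse imaging of granules and Paneth cell calcium, plus an ionomycin arm to bypass the receptor. Weak calcium signals with rescue by ionomycin would place the defect upstream, in receptor signalling or calcium supply. Normal calcium signals with poor release even after ionomycin would point to the granules or fusion machinery.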